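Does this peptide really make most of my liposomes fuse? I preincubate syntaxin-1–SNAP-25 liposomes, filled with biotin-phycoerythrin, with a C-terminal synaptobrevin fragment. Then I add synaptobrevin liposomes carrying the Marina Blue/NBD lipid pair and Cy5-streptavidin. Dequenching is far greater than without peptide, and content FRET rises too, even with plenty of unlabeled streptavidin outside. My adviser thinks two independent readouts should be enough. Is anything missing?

You are missing the same reaction with the labels on the opposite liposomes. Stimulation by this peptide, like stimulation by synaptotagmin-1 C2AB, can look impressive with your labeling and much weaker the other way around. Both readouts can shift together, so their agreement does not establish how much fused.

Reconstitute four batches at once: your present two, syntaxin-1–SNAP-25 liposomes with the lipid pair and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. Load each content probe at 4 µM. Confirm comparable size, lipid concentration, protein incorporation and probe spectra, or a poor batch could masquerade as asymmetry. Test both pairings with and without peptide, keeping the outside streptavidin, and repeat with independent preparations.

Plot the orientations separately. A gap larger than your preparation scatter means you cannot give either amplitude, or the midpoint, as the amount fused. The smaller one is not automatically the truth. A few very active liposomes might be fusing repeatedly, or dye might move without fusion, though neither is established. Matching curves would support fusion, but claiming "most" would still require calibration.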